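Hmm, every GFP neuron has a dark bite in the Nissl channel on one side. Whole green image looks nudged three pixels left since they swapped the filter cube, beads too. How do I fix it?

The new cube is almost certainly displacing the green image, since the beads moved too. That offset would also explain the one-sided bites.

1. Image multicolour beads with your usual objective and binning, and measure the x and y offset at the centre and corners.
2. If it's uniform, split the channels of a copy in Fiji and apply Image > Transform > Translate to green (x = 3, y = 0, or your measured values). Use no interpolation for whole pixels. If it varies, use a bead-based affine registration.
3. Check that the beads overlap and the bites disappear, then batch-correct everything since the swap and redo any measurements.

For a permanent fix, have the cube reseated, or ask for zero-pixel-shift filters. Bites that survive alignment may simply be off-centre nuclei, which DAPI will confirm.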